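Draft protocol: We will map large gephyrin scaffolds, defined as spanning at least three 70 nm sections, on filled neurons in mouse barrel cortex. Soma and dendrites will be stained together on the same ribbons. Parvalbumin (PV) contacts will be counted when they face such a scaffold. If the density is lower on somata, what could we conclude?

Comments: Staining batches are no concern, since the compartments share ribbons. The fixed cutoff is more interesting, because such rules mislead when real targets fall outside them. Testing brain responses only at a tone's central frequency, for instance, overlooks listeners who respond at a neighbouring one. Similarly, requiring gephyrin misses up to a third of somatic PV synapses but about a tenth of dendritic ones, so comparing synapse numbers needs a receptor marker.

Your targets, though, are the large scaffolds themselves, and a contact without one is correctly excluded. Proceed as drafted.

1. Apply the same size rule in both compartments.
2. Divide counts by surface area and compare across animals.
3. If somatic density is reliably lower, conclude that large PV-associated gephyrin scaffolds are sparser there.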